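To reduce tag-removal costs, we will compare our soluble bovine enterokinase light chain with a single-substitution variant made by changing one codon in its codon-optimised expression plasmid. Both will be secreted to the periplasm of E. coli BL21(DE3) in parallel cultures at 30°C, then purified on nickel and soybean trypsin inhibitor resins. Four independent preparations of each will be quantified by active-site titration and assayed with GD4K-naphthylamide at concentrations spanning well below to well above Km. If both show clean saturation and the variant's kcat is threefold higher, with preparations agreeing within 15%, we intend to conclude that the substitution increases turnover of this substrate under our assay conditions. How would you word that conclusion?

What I would actually have is a rate of naphthylamine release at saturation and a count of titratable sites. Their ratio is turnover only if the sites counted are the ones doing the work, so I need to ask whether one substitution could triple that ratio without changing catalysis.

The variant might well fold or be secreted differently, and enterokinase needs a correctly processed N-terminus to be active. That would matter if I divided by total protein. Here the inhibitor resin selects molecules with a formed binding site, and titration leaves dead ones out of the denominator. The active molecules could still be somewhat heterogeneous, but with the same host, compartment and purification, I have no particular reason to suspect a difference independent of the substitution. A changed codon could alter yield, which also divides out.

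Could the numerator mislead me? Tighter binding can look like faster turnover at a single substrate concentration, but full curves separate Km from the limiting rate. Serious substrate inhibition or fluorescence quenching would tend to distort those curves, and the conclusion is conditional on clean saturation. A contaminating host protease would have to survive two affinity steps, cleave this selective substrate and contribute consistently to all four variant preparations alone, which is far-fetched. Threefold is also well beyond 15% scatter between independent preparations.

That leaves the reach of the claim. Cleaving a fusion protein depends on accessibility and neighbouring residues, and often happens below Km, so cheaper tag removal would be a separate finding. But the proposed statement is already confined to this substrate and these conditions, and that is exactly what gets measured.

If the results come out as described, I would confidently write: "The substitution increases the kcat of bovine enterokinase light chain for GD4K-naphthylamide approximately threefold under our assay conditions, based on active-site-titrated enzyme from four independent preparations of each form, with preparations agreeing within 15%."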